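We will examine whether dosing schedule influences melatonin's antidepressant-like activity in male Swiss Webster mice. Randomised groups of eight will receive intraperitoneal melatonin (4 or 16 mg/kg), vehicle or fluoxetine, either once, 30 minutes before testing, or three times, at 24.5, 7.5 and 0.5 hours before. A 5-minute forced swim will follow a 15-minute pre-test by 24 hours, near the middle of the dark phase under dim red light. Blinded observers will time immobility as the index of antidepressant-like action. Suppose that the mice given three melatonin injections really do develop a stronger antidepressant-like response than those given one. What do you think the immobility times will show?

Your pre-test and three-injection schedule come from the rat forced swim, so it is worth asking whether they transfer to these mice. The method needs animals that float enough on retesting for a drug to reduce it, yet can still swim vigorously. Swiss Webster mice meet both requirements. They do not need a pre-test to become immobile, but it tends to raise baseline immobility, leaving room for a decrease even during their active phase. A floor would hide the schedule effect only if one injection nearly abolished floating, which is unlikely.

Immobility also reflects antidepressant-like action only if movement is otherwise intact, and melatonin can be sedating. To mask your difference, however, sedation would have to be appreciably greater after three injections. Both schedules deliver the same final dose 30 minutes before testing, and melatonin's half-life in rodents is roughly tens of minutes, so essentially nothing remains from the earlier doses. Any acute motor effect should be similar between schedules.

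The first of the three injections also falls just before the pre-test, so it could alter what the mice retain from that swim. That would require substantial memory impairment, which there is little reason to expect at these doses, and the matching vehicle group covers the extra handling.

Given your supposition, I expect shorter immobility after three melatonin injections than after one at the same dose, with a larger reduction relative to the corresponding vehicle group. Vehicle mice should float longest, single-dose melatonin should give a smaller reduction or none, and fluoxetine should reduce immobility, probably more clearly after three injections.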